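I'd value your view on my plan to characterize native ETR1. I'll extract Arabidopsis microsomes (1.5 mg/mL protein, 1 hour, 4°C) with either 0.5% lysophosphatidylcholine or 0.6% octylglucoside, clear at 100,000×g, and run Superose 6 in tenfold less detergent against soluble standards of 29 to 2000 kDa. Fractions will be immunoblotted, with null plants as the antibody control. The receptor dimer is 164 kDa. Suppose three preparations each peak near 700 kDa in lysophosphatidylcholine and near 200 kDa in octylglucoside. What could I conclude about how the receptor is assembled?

Gel filtration measures hydrodynamic size, so an elongated dimer carrying detergent could look deceptively heavy. A lysophosphatidylcholine micelle adds roughly 100 kDa, bringing the dimer to about 260 kDa. Reaching 700 kDa would require much more detergent or a markedly extended shape. However, intrinsic elongation should also inflate the octylglucoside value, which lies close to the dimer mass. Shape and detergent therefore probably explain only part of the difference.

Octylglucoside raises a separate concern: 0.6% is near its critical micelle concentration, and the running buffer is far below it. The receptor could lose detergent and aggregate or adsorb. That would usually produce void-volume material, smearing or poor recovery, so a reproducible peak near dimer size is reassuring, provided it contains most of the loaded receptor.

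The likeliest conclusion is that ETR1 belongs to a larger, noncovalent assembly that survives lysophosphatidylcholine but dissociates to approximately the dimer in octylglucoside. The excess of roughly 400 kDa is an apparent mass and cannot establish stoichiometry. It could comprise further ETR1 dimers, other ethylene receptors or unrelated partners, which affinity purification and mass spectrometry in both detergents would help distinguish.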